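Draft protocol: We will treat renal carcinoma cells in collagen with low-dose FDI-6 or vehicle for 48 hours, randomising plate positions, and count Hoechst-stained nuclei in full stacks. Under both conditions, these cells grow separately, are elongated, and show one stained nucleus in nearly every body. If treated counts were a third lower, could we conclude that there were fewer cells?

Comments: Edge evaporation might come to mind, but randomised positions keep it from systematically favouring either group. The design also uses a potentially drug-sensitive signal as a proxy for cells, which fails if affected cells lose it. Isolated neutrophils are undercounted in this way after releasing the enzyme that an analyser recognises. High-dose FDI-6 can leave half the cells without visible nuclei, perhaps unmarked by dead-cell dye, making whole-cell segmentation and scoring of absent and fragmented nuclei necessary.

Such miscounting requires bodies with no stained nucleus, or with several pieces. Yours have one apiece in both conditions, so nuclear counts represent cells.

1. Segment nuclei as usual.
2. Compare counts per imaged volume across replicate gels.
3. If the difference is consistent, report about a third fewer cells, without attributing it to death or slower division.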